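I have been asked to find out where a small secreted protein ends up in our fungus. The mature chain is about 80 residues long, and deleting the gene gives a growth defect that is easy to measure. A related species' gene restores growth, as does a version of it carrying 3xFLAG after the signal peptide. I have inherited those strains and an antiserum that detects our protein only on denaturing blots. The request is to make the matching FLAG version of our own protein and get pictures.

What do I actually know? The two proteins do the same job, and one tolerates FLAG. Ours could still lose all activity, because terminal packing, surface charge and processing can diverge while function is conserved. I would be adding about 22 mostly charged residues, over a quarter of its length. I have no reliable failure rate or safe identity cutoff, so I need a plan that survives a dead fusion.

1. I will look for important residues near the insertion in any structural or mutational data. Finding some would lower my hopes, but each combination of protein, tag and site needs testing regardless.

2. I will build the requested fusion, one with a single Strep tag and one tagged elsewhere, all together. I will also maintain the working ortholog strain. This step matters most, since no number of transformants can compensate for an inactive design.

3. I will pilot each beside wild type, the deletion and the untagged complement. If a fraction p of untagged lines rescues, I need n = ln(0.05)/ln(1 − p), rounded up, for a 95% chance of at least one rescuer. Supposing p is 0.4, that means six lines, provided the fusion is equally active. Scaling up waits for rescue.

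4. I will measure growth, so that partial activity shows, and check secretion and size by blot. Several lines secreting intact protein without rescue will mean changing the construct. Good pictures will not overrule that, because inactive protein can arrive in the right place.

5. If none of our protein's fusions works, I will image the functional tagged ortholog and explicitly call it a surrogate.

6. I will fractionate wild-type cultures and blot for the untagged protein, which our antiserum can do. Compartment markers will verify the fractions, and a cytosolic marker will expose cell rupture. Agreement with the images would justify reporting the location.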